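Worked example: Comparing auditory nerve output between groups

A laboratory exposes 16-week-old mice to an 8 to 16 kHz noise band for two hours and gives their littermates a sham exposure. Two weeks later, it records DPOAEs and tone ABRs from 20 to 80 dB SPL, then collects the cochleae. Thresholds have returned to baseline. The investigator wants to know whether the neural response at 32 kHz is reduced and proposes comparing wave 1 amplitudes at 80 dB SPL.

The proposal is sound. Stimulus level deserves a second look when the task is to predict broad synapse loss in old mice, or in mice that have aged long after an exposure. In those animals, wave 1 at 60 dB SPL is a better predictor than wave 1 at 80. These mice, however, are young and were tested two weeks after the noise. Any lesion is expected to be focal, and lowering the level brings no predictive advantage for such damage.

Proceed by measuring wave 1 from its peak to the following trough at 80 dB SPL, with the scorer blind to group. Average the ears if both were tested, so that each mouse contributes one value at 32 kHz. Report the difference between exposed and sham means with its confidence interval, and present the DPOAEs alongside it to show whether outer hair cell function recovered.

A smaller wave 1 with normal emissions is consistent with synapse loss. Obtain the actual counts from the collected cochleae, because an equation calibrated on aging ears would overestimate the synapses remaining within the lesion.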